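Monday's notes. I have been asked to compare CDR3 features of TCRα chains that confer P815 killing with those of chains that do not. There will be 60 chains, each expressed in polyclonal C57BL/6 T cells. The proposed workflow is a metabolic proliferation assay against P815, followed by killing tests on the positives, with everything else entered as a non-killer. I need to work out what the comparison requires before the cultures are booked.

My comparison depends on those labels, and this workflow would put about half the real killers in the non-killer column. Such chains fail the tumor proliferation assay but pass against splenocytes with P815's haplotype. I'll request H-2d splenocyte wells in parallel and keep the tumor wells, as spleen cells alone can lose a killer as well. A pass on either will send a chain to the killing assay. Double negatives could still kill, so any I want as comparators must go there too. I will assign both labels only from measured killing.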